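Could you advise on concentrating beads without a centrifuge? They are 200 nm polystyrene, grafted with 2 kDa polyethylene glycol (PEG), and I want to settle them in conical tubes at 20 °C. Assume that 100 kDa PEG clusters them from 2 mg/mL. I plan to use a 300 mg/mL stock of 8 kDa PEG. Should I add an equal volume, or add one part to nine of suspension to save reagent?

The economical option depends on translating a known dose into unfamiliar conditions. Translations like that preserve assumptions from the starting point, and so make the change look smaller than it is. Microbiologists find that an oxidant dose which merely delays a liquid culture can leave agar plates empty, probably because scattered cells cannot clear it together.

Your starting point is long chains, and the usual conversions treat the beads as hard balls. They predict onset at 15 mg/mL or less, so the 30 mg/mL from your smaller addition seems ample. But short chains perform far worse on these beads, perhaps because they get into the grafted layer. You would pour away your beads with the supernatant.

Add the equal volume, giving 150 mg/mL. With 2–8 kDa PEG, onset is around 40–50 times the long-chain value by mass, or 80–100 mg/mL, and above it the beads settle rapidly. There is little evidence behind that range, and bead concentration matters too, so try a small portion first. Go higher if it stays milky. Once you have sediment, remove the liquid and add enough buffer to bring the remaining PEG well below onset, which should redisperse the beads.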